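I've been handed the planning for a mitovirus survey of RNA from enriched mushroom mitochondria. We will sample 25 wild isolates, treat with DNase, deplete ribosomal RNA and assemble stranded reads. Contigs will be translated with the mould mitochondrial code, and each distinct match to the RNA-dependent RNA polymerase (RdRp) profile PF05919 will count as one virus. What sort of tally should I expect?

The tally equates being recognised by a model with belonging to the group on its label. That only holds as far as the model's founding examples were correctly sorted. If cousins were mixed in, the count becomes the target plus whichever cousins happen to be in the sample.

PF05919 has had reverse transcriptase (RT) relatives in its source alignment, including group II intron proteins. Some fungal mitochondria encode these, and their transcripts will survive both DNase and ribosomal depletion. By enriching for the compartment where mitoviruses live, I may be enriching for the cousins too.

I therefore suspect that the tally will run high, and that an isolate with no virus could look infected. I can't put a factor on it. Permissive searches of cellular protein databases can overcount about tenfold, but that figure needn't carry over to mitochondrial RNA.

Since even a strong match won't establish a virus, I'll measure the RT share before quoting a number. I'll draw a tree from our release's source alignment, identify RdRp and RT groups by their established members, and build a profile from each if both are present. Every translated hit gets both scores. Intron proteins should favour RT and mitovirus polymerases should favour RdRp, which I'll test on known examples kept out of the profiles.

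Only hits clearly favouring RdRp will go forward. I'll drop any with a strong RT BLAST match, seek both a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp, and record each isolate's count after every filter.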